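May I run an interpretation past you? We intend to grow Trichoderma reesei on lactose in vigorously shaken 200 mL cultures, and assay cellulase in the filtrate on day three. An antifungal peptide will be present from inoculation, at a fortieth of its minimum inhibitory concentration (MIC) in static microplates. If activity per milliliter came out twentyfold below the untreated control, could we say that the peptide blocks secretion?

That reading takes normal growth for granted, on the strength of a test done in a different sort of culture. The margin between a harmless dose and an inhibitory one is specific to the conditions, and it can vanish when several of them are altered.

Should your peptide be stronger in flasks than in wells, the filtrate would contain little enzyme because there was little fungus, and you would report a secretion defect that might not exist. Consider AfpB against Penicillium digitatum. Supplied from the start under strong shaking, it can lower biomass about twentyfold at MIC/130 and prevent growth near MIC/60, despite richer broth and a bigger inoculum. No explanation is established, so for your peptide this is just grounds for checking.

Before making the claim, run a dose series in your lactose flasks with the intended inoculum, shaking and three-day harvest. Include a peptide-free control and successive halvings from MIC/16 to about MIC/1,000, continuing in either direction until you find partial growth. Weigh the mycelium as well as assaying the filtrate. Then work at a dose that reliably leaves substantial biomass, and compare activity per gram.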